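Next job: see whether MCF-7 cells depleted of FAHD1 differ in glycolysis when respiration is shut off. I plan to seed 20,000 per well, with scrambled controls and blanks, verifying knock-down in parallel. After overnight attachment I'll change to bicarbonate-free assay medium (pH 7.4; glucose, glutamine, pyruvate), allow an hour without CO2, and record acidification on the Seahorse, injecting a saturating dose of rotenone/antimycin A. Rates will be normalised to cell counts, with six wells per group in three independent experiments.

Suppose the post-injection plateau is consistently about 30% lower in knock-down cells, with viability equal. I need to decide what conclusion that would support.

This would support the conclusion that FAHD1-depleted MCF-7 cells sustain a lower glycolytic rate when respiration is blocked, with compensatory glycolysis reduced by roughly 30% per cell as measured by acidification.

The instrument detects acid from any source, so could the gap reflect respiratory CO2, especially as FAHD1 is a mitochondrial enzyme? That could matter before injection. At the plateau, however, saturating rotenone/antimycin A has stopped electron transport in both groups. Without mitochondrial NADH reoxidation, the TCA cycle and its CO2 output largely stall. The remaining acidification comes overwhelmingly from glycolytic lactate and proton export, and residual sources are too small to plausibly explain a 30% gap. The oxygen trace from the same wells will show the block.

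Bicarbonate-free medium and the hour without CO2 limit background drift, and the blanks correct for what remains. Normalisation and equal viability exclude having fewer live cells as the explanation, while three independent experiments establish reproducibility. With knock-down confirmed, I can report reduced glycolysis under respiratory inhibition.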